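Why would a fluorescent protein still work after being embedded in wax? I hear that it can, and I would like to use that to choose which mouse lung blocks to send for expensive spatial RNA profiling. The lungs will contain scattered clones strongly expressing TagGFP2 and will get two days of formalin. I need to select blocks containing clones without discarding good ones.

The reason is unsettled. Plentiful protein may leave enough working molecules to see, or the particular protein or processing may be responsible. Fluorescence can survive in mouse lung, but outcomes differ between labs, even with high expression.

Dewax and rehydrate one section per block, mount with DAPI, and image alongside reporter-negative lung at identical settings. Confirm on a known positive that the pattern matches an immunostained adjacent section, then shortlist blocks with clear cellular signal. Darkness does not prove that clones are absent, so stain a neighbouring section before rejecting any block.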